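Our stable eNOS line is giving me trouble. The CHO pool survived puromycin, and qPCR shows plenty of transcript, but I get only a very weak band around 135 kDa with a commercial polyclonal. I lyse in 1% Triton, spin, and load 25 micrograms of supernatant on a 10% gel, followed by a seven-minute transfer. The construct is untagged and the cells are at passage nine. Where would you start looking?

I'd start with the Triton pellet. eNOS is myristoylated and palmitoylated and sits in Golgi membranes and caveolae, which dissolve poorly in cold Triton, so you may be discarding much of it. Lyse a well directly in hot SDS sample buffer, shear the DNA, and run it beside equal cell equivalents of your usual supernatant and pellet. If the pellet has the signal, use SDS lysis for blots, or add 60 mM octyl glucoside when you need native protein.

Transfer is a close second, since seven minutes can leave a lot of a 135 kDa protein in a 10% gel. Coomassie stain the gel afterward to check. If large proteins remain, use a 7.5% gel and transfer for 10 to 12 minutes, or go wet overnight at 30 V in the cold with 10% methanol.

On the same blot, include parental CHO and an endothelial lysate such as HUVEC. The parental lane tells you whether your faint band is really eNOS. If the endothelial lane is also weak despite good transfer, check the antibody's species reactivity and try 1:500 overnight at 4 °C, or switch to a well-validated monoclonal. If your polyclonal was raised against a peptide at the very N-terminus, the fatty acids may mask its epitope, so choose a replacement that binds elsewhere.

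If the positive control is strong but your whole-cell lysate is still weak, suspect the pool. Puromycin resistance doesn't guarantee expression, especially from a separate promoter, and a few high expressers can supply plenty of transcript. Immunofluorescence will show what fraction is positive, and an early vial will tell you whether expression has drifted. Run a no-RT control too, because integrated cDNA amplifies just like the message. For a patchy pool, clone by limiting dilution and screen 12 to 24 clones.

Should the cells be uniformly low, transiently transfect the plasmid and blot at 48 hours. A strong band means the line is worth remaking, ideally with resistance linked through an IRES, while a weak one sends you back to sequence the insert and check its Kozak context.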